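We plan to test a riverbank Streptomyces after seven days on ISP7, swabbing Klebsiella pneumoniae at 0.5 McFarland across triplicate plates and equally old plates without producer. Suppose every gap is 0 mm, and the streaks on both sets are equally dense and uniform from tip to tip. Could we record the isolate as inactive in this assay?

Many would first suspect an overloaded inoculum, but yours is adjusted to the standard density.

Rejecting a candidate on a zero does raise another question, because a test that demands the customary sign of activity will miss anything that shows a different one. Klebsiella on ISP7 can grow against an active Streptomyces while thinning or disappearing farther away, which is why the gap alone cannot establish inactivity.

That mistake requires an affected stretch somewhere beyond the first growth. In the outcome you describe there is none, since test and control agree all the way along.

Yes, then: record no detectable activity against this indicator on ISP7 after seven days, and move on. The conclusion covers those conditions, and needs no further plates.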